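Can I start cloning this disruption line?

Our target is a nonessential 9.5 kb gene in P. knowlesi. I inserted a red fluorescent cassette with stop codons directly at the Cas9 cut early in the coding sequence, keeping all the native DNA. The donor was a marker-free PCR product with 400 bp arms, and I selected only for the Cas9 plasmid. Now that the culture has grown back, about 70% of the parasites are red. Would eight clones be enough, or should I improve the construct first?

A quick verdict of "big gene, so rebuild with longer arms" would confuse the size of the gene with the distance between the cut and the homology. That advice belongs to whole-gene replacements, where a single cut can leave each arm several kilobases away. In those designs, 400 bp arms may yield only a small minority of edited parasites, and extending them to 800 bp or more wins back much of the loss.

You inserted at the cut and removed nothing, so your arms run right up to the break. Extra length makes little difference there, and 70% is about what one would hope for.

Go on with your eight clones. For a 95% chance of at least one edited clone you need ln(0.05)/ln(1 − 0.70), or three after rounding up, and eight should give you five or six positives. Verify the two integration junctions and make sure the uninterrupted allele is gone, as some wild-type parasites are probably still in your flask.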